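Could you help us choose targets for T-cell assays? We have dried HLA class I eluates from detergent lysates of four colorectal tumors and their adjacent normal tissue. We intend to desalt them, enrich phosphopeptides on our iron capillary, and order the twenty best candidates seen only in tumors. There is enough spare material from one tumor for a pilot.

Your shortlist depends most on cleanup. C18 can drop polar peptides and carry along ion-suppressing detergent, so a peptide missed in normal tissue could look tumor-specific. I would use hydrophilic interaction (HILIC) tips.

1. Protect the capillary from DNA blockage with 5 U Benzonase in 100 µL of 20 mM Tris, pH 8, plus 2 mM MgCl₂ (one hour, 37 °C). Spike every sample with phosphopeptide standards, then dry.
2. Redissolve in 10 µL of 200 mM ammonium formate and add 90 µL acetonitrile. Apply to 10 µL polyhydroxyethyl aspartamide equilibrated in 90% acetonitrile/20 mM ammonium formate, pH 3. Wash with 100 µL of that solvent.
3. Recover peptides with two 100 µL portions of 50% acetonitrile/0.2% acetic acid, and dry thoroughly from methanol.
4. Esterify twice in the hood with 80 µL anhydrous 3 M methanolic HCl, just 15 minutes each, drying after both. Enrich on Fe-NTA.

Rank candidates only where the matched normal sample recovered its standards well. Support for HILIC is still limited, so split your spare material between both cleanups first.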